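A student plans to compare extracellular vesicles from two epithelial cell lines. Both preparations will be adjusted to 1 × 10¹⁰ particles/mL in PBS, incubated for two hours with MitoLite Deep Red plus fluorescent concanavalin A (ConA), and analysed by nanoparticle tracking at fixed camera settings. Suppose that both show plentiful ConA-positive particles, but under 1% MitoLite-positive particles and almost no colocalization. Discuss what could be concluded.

Unequal vesicle input often spoils such comparisons, but the concentrations here are matched. The important feature is that neither label is ever observed without the other. Reading each channel at face value assumes that they act independently, and specificity for different targets does not establish that. On a small particle, one label may restrict another's access or suppress its emission.

Here ConA is the potential interferer and MitoLite the casualty. Adding them together can leave almost no MitoLite signal even where about a fifth of particles would stain with MitoLite alone, although the mechanism has not been demonstrated. The result would therefore show neither that the lines lack MitoLite-stainable vesicles nor that they are alike, since a large difference could be hidden. The ConA counts might be distorted too.

The student should apply MitoLite before ConA. Using separately titrated dyes, 10 µL of vesicles should receive 1 µL of MitoLite and stand in the dark at room temperature, with one hour a reasonable but unoptimised interval. Then 1 µL of ConA is added without washing, and the sample is diluted to 1 mL at about two hours.

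For each line, matched unstained, single-stained, simultaneous and sequential aliquots are needed. Each channel's positive fraction is its fluorescent concentration divided by the scatter concentration, and its retention is the dual-stain fraction divided by the single-stain fraction. If sequential staining still loses more than replicates vary, the student should try extending the first incubation or lowering the ConA before comparing the lines.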